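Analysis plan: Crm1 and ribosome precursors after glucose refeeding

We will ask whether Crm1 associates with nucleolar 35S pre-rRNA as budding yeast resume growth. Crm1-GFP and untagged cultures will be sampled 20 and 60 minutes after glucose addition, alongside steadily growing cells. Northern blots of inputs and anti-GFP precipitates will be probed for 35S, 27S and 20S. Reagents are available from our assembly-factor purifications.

Capture and washing will use 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM sodium vanadate and 0.2% NP-40, with protease and RNase inhibitors and no supplementary Ran. The Tris/acetate/magnesium/Triton buffer customary for assembly factors could make every Crm1 sample falsely negative.

Because support for this choice is limited and qualitative, we will first try both complete formulations on one growing-cell extract. Samples yielding bait without 27S and 20S enrichment over untagged controls will not count as evidence against 35S binding.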